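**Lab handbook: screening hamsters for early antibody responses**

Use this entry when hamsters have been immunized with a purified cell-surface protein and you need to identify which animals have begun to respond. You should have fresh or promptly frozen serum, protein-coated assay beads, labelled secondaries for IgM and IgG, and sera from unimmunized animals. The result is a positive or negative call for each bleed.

1. Heat an undiluted aliquot at 56°C for 30 minutes. Active complement can otherwise dim signals some two- to tenfold, erasing weak positives while strong ones persist.
2. Assay it at 1:20, because diluting further may uncover abundant IgG but miss scarce IgM.
3. Use the mean plus three standard deviations of about 25 similarly heated negatives as each isotype's cutoff, since heat can increase background.
4. Include unheated pairs initially, and continue heating only if separation from negatives improves. This guidance comes from mice, and labs disagree on the benefit.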